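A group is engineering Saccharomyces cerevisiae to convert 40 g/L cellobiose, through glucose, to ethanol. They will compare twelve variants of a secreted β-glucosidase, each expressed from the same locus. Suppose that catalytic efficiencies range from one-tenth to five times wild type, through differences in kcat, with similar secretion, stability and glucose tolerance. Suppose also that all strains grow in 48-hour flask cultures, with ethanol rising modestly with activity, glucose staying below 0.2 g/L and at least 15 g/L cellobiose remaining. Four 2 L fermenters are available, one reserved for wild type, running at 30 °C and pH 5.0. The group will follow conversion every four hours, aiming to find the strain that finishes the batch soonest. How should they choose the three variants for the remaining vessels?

The natural choice is the three most active variants, so let me see whether anything you've described would make a slower enzyme finish first. Faster hydrolysis could flood the culture with glucose, inhibiting the enzyme or shifting the bottleneck to the yeast. But glucose stays below 0.2 g/L in every strain. Low glucose alone could also mean that the substrate has run out, yet at least 15 g/L cellobiose remains. Together, those observations say the cells consume glucose about as fast as it appears, and hydrolysis still limits even the best strain.

Could the efficiency ranking mislead you at high substrate? It could if the gains came from a lower Km, which helps little near saturation, but they come from kcat, which helps throughout the batch. Secretion, stability and glucose tolerance are similar, so there is no evident cost to offset that. Weak variants can't live off a better strain's enzyme either, because each has its own vessel.

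What gives me pause is that ethanol rises only modestly over a fiftyfold range of activity. However, flask ethanol is what remains after evaporation and any reconsumption, and yeast supplied slowly with glucose can respire a good share of it. Those effects can blur the relationship with hydrolysis, so I wouldn't predict a fivefold faster batch. Still, the trend points upward, with no sign of an intermediate optimum. Holding pH at 5.0 might speed hydrolysis enough for the best strains to approach their uptake limit, but that would more likely bring their finishing times together than reverse their order, and sampling every four hours will show any substantial separation.

I see no reason to spend a vessel on a weak variant. I'm fairly confident in the selection, though less so in the winning margin: run the three variants with the highest catalytic efficiencies against wild type.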